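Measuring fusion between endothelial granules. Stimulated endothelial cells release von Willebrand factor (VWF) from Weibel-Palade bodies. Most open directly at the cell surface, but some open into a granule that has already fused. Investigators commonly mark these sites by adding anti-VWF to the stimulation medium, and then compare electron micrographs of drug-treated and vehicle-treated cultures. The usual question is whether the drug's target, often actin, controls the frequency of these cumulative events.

Test the drug and vehicle both with and without antibody during stimulation, and judge the drug from the antibody-free pair. Label external VWF after fixation with antibody and 10 nm gold, omitting permeabilisation. From serial sections, obtain the fraction of fused granules clearly touching another. The interaction is the drug-minus-vehicle difference with antibody, less the same difference without it.

A shared label fails as a control because it obstructs release. Antibody alone changes little. Actin disruption alone leaves granules open for minutes but does not increase cumulative fusion, which shows that persistence is insufficient. Together, they can take the fraction from about a tenth to about half.

The likely cause is that retained cargo stalls clathrin-mediated membrane retrieval. Test this with dynamin inhibition (25 µM Dynasore, 15 minutes beforehand) and, separately, AP-2 depletion, confirming that each blocks transferrin uptake.

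These proportions are rough, and come from one cell type stimulated with phorbol ester. Stimuli that recruit no actomyosin ring may behave differently, so run all four conditions for each new stimulus.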